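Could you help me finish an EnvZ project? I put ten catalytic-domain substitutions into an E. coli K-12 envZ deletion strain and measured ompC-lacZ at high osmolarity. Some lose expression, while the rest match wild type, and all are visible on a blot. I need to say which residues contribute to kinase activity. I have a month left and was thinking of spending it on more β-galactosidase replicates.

Spend the month measuring autophosphorylation. A fraction of EnvZ's activity may fully induce your reporter, and neither replicates nor blots would reveal the loss.

Purify the normal-looking variants first, plus wild type and a control with alanine at the phosphoaccepting histidine. Run three or more [γ-32P]ATP time courses, staying in the linear range, since slow enzymes catch up later. Divide each slope of background-subtracted label per protein by wild type's. Call residues important when the confidence interval falls below a cutoff outside wild-type variation. Leave normal-looking mutants undetermined until assayed.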